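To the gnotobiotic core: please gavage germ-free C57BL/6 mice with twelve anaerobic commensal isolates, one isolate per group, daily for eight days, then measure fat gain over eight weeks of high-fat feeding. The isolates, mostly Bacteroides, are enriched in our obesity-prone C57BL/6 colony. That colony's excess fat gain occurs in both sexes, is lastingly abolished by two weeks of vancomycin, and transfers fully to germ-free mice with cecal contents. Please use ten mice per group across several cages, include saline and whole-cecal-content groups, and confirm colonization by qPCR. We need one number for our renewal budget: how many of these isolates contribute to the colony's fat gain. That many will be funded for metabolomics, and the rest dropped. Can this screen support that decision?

I need to work out whether the number of positive groups would equal the number of contributing isolates. Full transfer with cecal contents shows that germ-free recipients can express the phenotype, and it occurs in both sexes, so neither host nor sex worries me. Several cages per group, qPCR and the two controls cover cage effects, failed colonization and a failed assay.

Vancomycin gives me pause because it mainly targets Gram-positive bacteria, and these isolates are mostly Bacteroides. But oral dosing can reach gut concentrations that deplete Bacteroides too, and it could remove partners they need. I can't exclude the isolates on that basis.

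Partners raise a larger problem, though. What transfers the phenotype is a whole community, whereas each test group gets one organism. That asks whether an isolate is sufficient alone. A Bacteroides strain might contribute by releasing sugars or succinate for other bacteria, yet do nothing by itself. Conversely, an isolate filling an empty gut might raise fat above the lean germ-free baseline without explaining any of this colony's excess. The count could be wrong in either direction, even with every control working.

I therefore need to test contribution within a community. The lasting vancomycin effect offers a useful background, since cecal contents collected after washout should supply a community lacking the phenotype. If adding all twelve restores fat gain, omitting each in turn can identify contributors. Redundant strains could mask one another, and an omission means nothing if that strain persists in the background, so I'd check the background by qPCR and treat the count as a minimum.

I wouldn't fund or drop isolates on the proposed screen. I'd first compare the post-vancomycin community with and without the twelve-isolate pool, alongside whole cecal contents, and proceed to omissions if the pool restores fat gain. Until then, the renewal number stays provisional.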